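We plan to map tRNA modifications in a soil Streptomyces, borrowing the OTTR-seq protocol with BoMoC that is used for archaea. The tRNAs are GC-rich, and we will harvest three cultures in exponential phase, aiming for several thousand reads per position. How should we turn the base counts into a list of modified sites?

You will be inferring an event from each failure to match, across thousands of mostly ordinary positions. Anything else that spoils a match then swells the count. Neuroscientists meet this when comparing daily images of developing synapses: a fluorescent spot that merely moves is scored as one lost and one gained.

Your other source of mismatches is background miscopying. In archaeal libraries, apparently unmodified G and C often exceed 5% and pass even a base-specific significance test, so a flat 5% rule overcalls them. I suspect the same in your bacterium, but it needs checking.

Let the cutoff depend on the base. Using mature reads, test each site against its base's 75th-percentile rate. Start by requiring an adjusted p below 0.05 and more than 10% misincorporation for G/C, or 5% for A/U, labelling weaker significant sites moderate-confidence. Then plot each base's rates on a log scale, separating known modifications from other positions, and raise any cutoff that much of the background exceeds.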